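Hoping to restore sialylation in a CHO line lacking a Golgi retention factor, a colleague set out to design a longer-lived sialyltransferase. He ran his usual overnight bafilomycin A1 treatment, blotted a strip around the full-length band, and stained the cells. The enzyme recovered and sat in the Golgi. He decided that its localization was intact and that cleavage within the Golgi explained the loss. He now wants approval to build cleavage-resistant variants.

The design depends on the enzyme staying in the Golgi, which this experiment has not shown. Bafilomycin disrupts Golgi acidity along with lysosomal acidity, and long exposure seems to hold escaping proteins in place. If the enzyme ordinarily travels intact to lysosomes, removing a cleavage site may accomplish nothing. Four jobs should precede the cloning.

First, and most important, he should examine lysosomes from parental and mutant cells without bafilomycin. Each line needs an untreated culture and one exposed to E64d, leupeptin and pepstatin A for the last 24 hours. All receive dextran-coated magnetite for 24 hours and then a 24-hour chase. He should homogenize without detergent, remove nuclei, recover lysosomes on a magnetic column, and test for contaminating Golgi and ER.

Second, he should probe whole membranes at long exposure, including untreated lysates. His strip discarded any small stubs, which an endogenous cytosolic tag could reveal. Precursor, mature enzyme and fragments should each be normalized to a lysosomal membrane marker. An increase over parental cells with fragments indicates delivery. A decrease may simply reflect rapid digestion, which is why the inhibited cultures are essential.

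Third, he should stain both sets with compartment markers, subtracting background measured in sialyltransferase-null cells, since antibody artifacts can mimic Golgi dots. Golgi and lysosomal signals should each be divided by whole-cell signal, in the bafilomycin images too. He should check whether that drug reduces fragments and read the answer against those images.

Fourth, he should inhibit the processing protease and isolate lysosomes again. If delivery falls, his variants have a rationale. If it continues despite blocked cleavage, restoring retention is the better goal.

The evidence for stalled exit comes from localization rather than transport rates, and the effect may be weak in his line. Even so, failure to detect lysosomal enzyme would not prove his model, because the inhibitors do not expose it in every cell type.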